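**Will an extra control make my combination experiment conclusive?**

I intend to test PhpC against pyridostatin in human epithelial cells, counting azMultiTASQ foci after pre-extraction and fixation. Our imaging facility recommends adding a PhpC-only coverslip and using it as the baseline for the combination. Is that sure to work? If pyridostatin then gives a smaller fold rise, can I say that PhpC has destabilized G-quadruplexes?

The control reliably reveals a shifted baseline, but it does not make a smaller fold rise proof of destabilization. You need it because PhpC alone produces roughly four to five times as many cytoplasmic foci in this assay. That holds for HeLa cells at 20 µM for about 5 h, and the control supplies the baseline for any other line. However, dividing by a raised count shrinks the ratio regardless of unfolding, and the extra foci may also bring counts near a ceiling.

Run untreated, pyridostatin-only, PhpC-only and combination coverslips. Apply 20 µM PhpC for 1 h before adding 2 µM pyridostatin for 4 h. Keep processing and thresholds identical, and count each compartment separately. Report foci gained and fold rise for pyridostatin over untreated, and for the combination over PhpC alone.

Then repeat with γH2AX staining and 10 µM pyridostatin. Going by HeLa cells, expect an unchanged baseline and about half the fold rise. With that result, write that PhpC reduces pyridostatin-induced DNA damage, and present the G-quadruplex counts with it.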